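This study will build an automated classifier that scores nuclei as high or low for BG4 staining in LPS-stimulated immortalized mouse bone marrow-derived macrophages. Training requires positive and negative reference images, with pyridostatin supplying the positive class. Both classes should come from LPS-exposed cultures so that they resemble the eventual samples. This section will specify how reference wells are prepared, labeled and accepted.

Positive wells will receive 25 µM pyridostatin for 4 h before a 4 h exposure to 200 ng/ml LPS. Negative wells will receive vehicle first, on the same schedule.

The order protects the labels. In a mouse macrophage line where the interaction is known, LPS given earlier or simultaneously prevents the BG4 increase, whereas LPS given after 4 h of ligand preserves it. Labeling simultaneously treated nuclei as positive could thus train the classifier on two classes with the same baseline staining.

To verify the behavior of our cells, each of three independent experiments will also include 4 h of vehicle, ligand, LPS and both together. Ligand alone must exceed vehicle, or the run will be held while compound, dose and staining are checked. Simultaneous wells will be reported but excluded from training.

We will measure viability and cytokines in the sequential wells, because neither tolerability nor suppression is established for that longer exposure. Training will use sequential wells from runs in which cells remain viable and positives stain above their vehicle-pretreated controls.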